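Dear student,

A change meant to disable one function often disables another that relies on the same parts, and the first is then credited with both losses.

Starved Zymomonas bacteria make ATP when pulsed with acid. A mutant lacking the catalytic part of ATP synthase doesn't, apparently showing that the synthase supplies it all. Yet, for unknown reasons, that mutant also makes little ATP from glucose, which needs no synthase. Any mutant can hide such wider damage until you test something it should still do.

Now to your project.

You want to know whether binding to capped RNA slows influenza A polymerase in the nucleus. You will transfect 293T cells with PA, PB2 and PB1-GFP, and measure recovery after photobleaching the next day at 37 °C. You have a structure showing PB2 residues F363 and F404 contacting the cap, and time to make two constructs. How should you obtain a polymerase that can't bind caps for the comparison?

Whichever residue you change, you will be treating the mutant as wild type minus one activity, just like the bacterial blank. Recovery corresponds to the acid response, and binding to slow host partners to the glucose response that ought to survive. The mechanisms needn't be alike for the error to be: a lost partner would speed recovery, and you would credit cap binding.

The structure won't tell you this, but F363A forms normal trimers while losing most of its RNA polymerase II (Pol II) association. It moves about fourfold faster, probably partly for that reason. F404A keeps both Pol II and wild-type mobility, so start there. Purify through tagged PB1, blot for the subunits and endogenous serine-5-phosphorylated Pol II, and compare Pol II per complex with wild type. Because F404A's cap-dependent activity differs between labs, show that yours has lost both direct cap binding and reporter transcription before interpreting a normal recovery.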